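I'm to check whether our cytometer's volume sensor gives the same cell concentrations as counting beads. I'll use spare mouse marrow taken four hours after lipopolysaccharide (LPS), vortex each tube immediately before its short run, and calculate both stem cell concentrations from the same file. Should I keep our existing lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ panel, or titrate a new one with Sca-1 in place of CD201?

Settling beads are the obvious concern, but mixing just before a short run covers that. More interesting is that I'm identifying inflamed cells by a protein they can turn down. Cells that do so drop out of the tally while remaining in the tube. CD201 does fall at four hours, so comparing these mice with controls would suggest a loss that the conventional Sca-1 gate wouldn't show.

That error needs the two sides of a comparison to miss different shares of cells. Mine use exactly the same gated events. One calculation divides them by the sensor's volume, and the other by the volume inferred from beads. If LPS hides half the stem cells, both concentrations halve and their ratio doesn't move.

A new panel therefore couldn't change my answer. I'll keep the CD201 panel, calculate the sensor-to-bead ratio for each tube, and see how close it stays to one.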